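Can cells go hungry with fuel all around them? The yeast Pichia, grown in diluted salts with carbon supplied, can abruptly destroy the protein it has been secreting. Dilution shrinks its ammonium reserve, and nitrogen starvation may release protein-cutting enzymes. Extra ammonium at the outset protects the product.

Likewise, isolated mouse muscle stretched in buffer with glucose and amino acids turns on growth signals without measurably making more protein. In complete culture medium it does both, though nobody knows which ingredient matters. Both systems seem to need more than their obvious food.

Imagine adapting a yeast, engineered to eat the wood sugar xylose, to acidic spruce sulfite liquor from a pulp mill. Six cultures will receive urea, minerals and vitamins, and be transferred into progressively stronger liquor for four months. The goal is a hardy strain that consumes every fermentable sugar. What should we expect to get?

Once again much is being demanded on a spare diet, so something besides fuel may set the limit. This yeast eats glucose and similar sugars first, acetate next and xylose last. If growth stops partway, transfers probably favour survivors and fast starters only. We may well get tolerant yeast that, like the muscle, begins the job without finishing it, and then wrongly blame its engineering.

The evidence is narrow, but the better bet is to give most cultures 10 grams of yeast extract per litre, so that they grow dense and reach the xylose. Restart them thinly, at an optical density (OD600) of 0.1 or less, since crowds withstand inhibitors without adapting. Only some descendants will keep using xylose on cheap rations, so finish by screening isolates in strong urea-mineral liquor and keeping those that leave least.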